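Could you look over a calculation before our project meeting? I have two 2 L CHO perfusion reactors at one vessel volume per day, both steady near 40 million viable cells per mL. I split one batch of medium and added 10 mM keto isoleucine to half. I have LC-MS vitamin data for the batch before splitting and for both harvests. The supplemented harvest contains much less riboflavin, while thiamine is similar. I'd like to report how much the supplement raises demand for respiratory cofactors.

The usual calculation subtracts each harvest from the shared starting value, but that assumes both reactors received the same riboflavin. Keto isoleucine at your dose can remove more than half before the medium reaches any cells, and your calculation would credit that to uptake. This size is only a rough guide from limited evidence. Similar thiamine is no reassurance, because thiamine can form adducts and still remain essentially undepleted.

Here is what I would do.

1. Sample both feed lines and quantify riboflavin by standard addition, which rules out ion suppression.
2. Hold both media without cells under your bag and reactor conditions, and assay them over the relevant times.
3. Calculate q = D × (Cin − Cout)/Xv from perfusion rate, each reactor's own inlet and outlet, and viable cell density. Subtract chemical loss within the vessel from the concentration difference.
4. If the supplemented feed is low, top it up to the control level, confirm by assay, and see whether the culture responds differently.

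For the meeting, report lower harvest riboflavin with the cause still unresolved.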